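Anyone mixing several plasmids would expect them to be expressed together. Yet many cells showing one fail to show all the others, for reasons still unknown. Treating every marked cell as complete then understates what a fully expressing cell produces.

Someone tracing descending axons in young cortex might likewise expect to label every such neuron. Small injections miss the first-born group, which then gets misclassified. Both workers credit a procedure with more reach than it has.

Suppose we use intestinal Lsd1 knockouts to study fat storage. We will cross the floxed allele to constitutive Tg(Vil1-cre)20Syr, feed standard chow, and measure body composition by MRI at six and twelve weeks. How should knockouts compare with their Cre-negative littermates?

They may look much the same. Undeleted crypts are the counterpart of the incomplete or unlabelled cells, and probably also supply enough normal absorptive cells to compensate. We could wrongly exclude an effect on fat stores, and no later sorting of cells would recover it.

This driver, the Robine line, can spare 10-40% of epithelium and leave mice healthy. Full deletion with JAX 021504 causes poor weight gain and diarrhea. Because results differ among labs, verify coverage here:

1. Obtain JAX 021504, rather than any available Villin-Cre.
2. Stain duodenum, jejunum, ileum and colon from several knockouts for LSD1, using stroma as the positive control.
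3. Divide positive crypts by crypts scored, per segment and mouse.
4. Expand only if this is near zero, and repeat at the endpoint.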